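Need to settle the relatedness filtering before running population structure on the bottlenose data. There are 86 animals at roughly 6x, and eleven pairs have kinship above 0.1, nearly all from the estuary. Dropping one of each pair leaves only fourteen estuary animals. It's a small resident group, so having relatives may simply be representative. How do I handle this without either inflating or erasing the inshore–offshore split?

I'd remove only duplicates and first-degree relatives for the main analysis, then show the full and strictly pruned sets as sensitivity checks. Background relatedness is part of being a small resident population, but close families can create their own cluster.

First, re-estimate kinship within each group, because pooled allele frequencies inflate it in a differentiated population. At 6x, use genotype likelihoods in NgsRelate, and cross-check with its KING, R0 and R1 statistics, which need no allele frequencies. Some of your eleven pairs may disappear.

Then prune at about 0.177, removing the animal with the most connections first and breaking ties on coverage. Pairs often share members, so this can save several dolphins. Run PCAngsd and NGSadmix on LD-pruned sites, and project the excluded relatives back if you want everyone plotted.

Fourteen animals is enough to detect a real inshore–offshore split, and uneven sampling is the bigger risk. Subsample the offshore group to match about ten times, and use Hudson's FST, which copes well with unequal sizes. If the split holds throughout, report the range and move on. If it appears only with close relatives included, treat it as family structure.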